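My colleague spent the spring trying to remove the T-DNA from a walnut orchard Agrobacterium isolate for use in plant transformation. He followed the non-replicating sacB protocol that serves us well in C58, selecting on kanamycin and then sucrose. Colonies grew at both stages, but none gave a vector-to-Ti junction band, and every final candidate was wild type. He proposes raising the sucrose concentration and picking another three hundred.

Neither change addresses the missing first crossover. Sucrose can only reveal deletions after integration, and his colonies may simply tolerate kanamycin. He should plate untransformed cells before choosing markers.

I recommend a donor that replicates, which should give recombination many more generations to occur. On a borderless pVS1 backbone, he should put sacB, eforRed and a resistance gene. Between 1 kb arms matching DNA beyond the outermost T-DNA borders, he should put spectinomycin resistance and sfGFP, bracketed by directly repeated FRT sites.

After selecting transformants, he should grow about eight separately overnight in antibiotic-free broth, since direct streaking onto sucrose can give poor plasmid loss. Plating on M9 with spectinomycin and 10% sucrose comes next. Resistance alone no longer shows integration, so he must restreak green colonies that lack red and verify them with primers outside both arms.

An unstable Flp plasmid then removes the cassette, leaving one scar. After curing it, he should sequence the genome and test gall loss and DNA delivery. Evidence for this design is limited, so his first plates must guide the screening effort.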